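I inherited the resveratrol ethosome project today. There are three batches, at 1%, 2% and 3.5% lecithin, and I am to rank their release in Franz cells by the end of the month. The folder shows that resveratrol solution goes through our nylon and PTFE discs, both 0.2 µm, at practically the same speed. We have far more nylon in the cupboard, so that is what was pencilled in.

What do those solution runs actually tell me? They contained no lecithin, so they say nothing about whether vesicles stick to either disc. If sticking increases with lipid, my ranking could come out backwards. Nor can I pick whichever disc separates ethosomes furthest from solution, because sticking would widen that separation.

So I need three batches plus a matched solution, on both materials, about six times each. That makes 48 cell runs of eight hours, with presoaked discs. However tight time gets, the 3.5% batch stays in.

I want three numbers from each cell. Plotting cumulative amount per area against root time, after correcting for sampling, gives me the rate from the linear slope and the lag from the squared x-intercept. Snipping up the disc and sonicating it in ethanol for 15 minutes lets me assay retention.

Then I will compare nylon/PTFE rate ratios across batches, with confidence intervals. A real drift means the disc matters. A material showing lower rates, longer lags and higher retention is out. Faster could also mean vesicles are getting through, so I will test the receptor fluid for phospholipid.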